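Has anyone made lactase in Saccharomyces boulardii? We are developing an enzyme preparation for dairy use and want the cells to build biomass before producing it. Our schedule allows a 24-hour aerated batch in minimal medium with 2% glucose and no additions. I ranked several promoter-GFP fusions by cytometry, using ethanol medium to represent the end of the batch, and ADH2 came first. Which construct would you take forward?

Start with HXT7 for your one-day batch, and favour SSA1 if the schedule stretches to two days. In S. cerevisiae, both climb as glucose runs out, reaching their highest reporter levels at roughly 24 and 48 hours respectively.

Ethanol medium is a poor stand-in for the end of your batch. Cells that have just exhausted glucose are in a different state from cells grown on ethanol throughout, and ADH2 may reach only about a thirtieth of the level you saw.

Although S. boulardii is a very close relative of laboratory yeast, the evidence is sparse and the timings may not transfer. Repeat your ranking in buffered production medium, measuring glucose and ethanol and sampling early, every four hours around depletion, and at harvest. For each fresh sample, divide mean fluorescence by the square root of the product of mean forward and side scatter, then express it as a percentage above a parallel GFP-free culture. Take the two promoters that best combine low early and high late signal, and compare growth and lactase activity.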